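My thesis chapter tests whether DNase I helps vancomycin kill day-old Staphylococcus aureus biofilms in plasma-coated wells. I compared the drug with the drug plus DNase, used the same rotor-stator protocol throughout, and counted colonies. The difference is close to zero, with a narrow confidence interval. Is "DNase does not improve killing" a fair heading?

A lone cell and a surviving clump each make one colony. DNase can separate clumps that resist a rotor-stator, so fewer survivors could give the same count. Your interval bounds only the CFU difference.

Add vehicle and DNase-only wells, where higher counts with DNase would suggest dispersal, and put each homogenate under the microscope. If clumping is unequal, wash away vancomycin and mildly sonicate all groups to matching particle sizes, using settings you have shown to be harmless, then replate. For now, write "Recoverable CFU did not differ" and note that masking is possible but untested.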